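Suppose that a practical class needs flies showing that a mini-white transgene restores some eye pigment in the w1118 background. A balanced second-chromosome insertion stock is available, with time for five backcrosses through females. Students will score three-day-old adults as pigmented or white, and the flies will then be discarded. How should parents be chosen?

Following an insertion through crosses by its marker raises a question of identity. A stock may hide a second copy, which recombination can release, and the stronger marker may then be retained in place of the intended one. With jeb[k05644], choosing red over orange can lose the allele, although the line remains homozygous lethal.

That exchange causes an error only when the conclusion depends on the insertion's location. This class asks whether mini-white makes pigment, and any pigmented descendant demonstrates it, whichever copy it inherits.

Choose by eye in the ordinary way. Collect about ten clearly pigmented virgins per generation, leave the balancer behind, and cross them to w1118 males. Separate lines and junction PCR are unnecessary.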